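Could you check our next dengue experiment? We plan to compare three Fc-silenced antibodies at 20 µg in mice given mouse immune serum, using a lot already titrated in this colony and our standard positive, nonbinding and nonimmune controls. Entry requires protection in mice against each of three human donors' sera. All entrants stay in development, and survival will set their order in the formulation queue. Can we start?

One would normally ask whether the serum dose gives reliable disease, but you have titrated this lot in these animals.

The plan does measure treatments against a substitute for their real adversary, and a substitute can fail things that would succeed in use. Mouse serum can do that to dengue antibodies that protect against human serum, probably by presenting different competitors.

It costs you a useful candidate only when that failure leads to rejection. In your scheme, human sera determine who gets in, and nobody is removed afterwards. An additional, harsher test for ranking is just what mouse serum is suited to.

Start as planned. Give serum one day before challenge and treatment one day after, confirm that the controls behave, and order the queue by survival.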